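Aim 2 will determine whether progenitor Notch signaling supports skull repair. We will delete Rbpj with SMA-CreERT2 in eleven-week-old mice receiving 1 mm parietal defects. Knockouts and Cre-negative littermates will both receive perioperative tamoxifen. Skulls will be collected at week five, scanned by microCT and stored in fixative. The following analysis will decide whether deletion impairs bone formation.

The primary outcomes will be new bone areas at the outer surface and leading edge, where this driver recombines. It largely spares the dural surface, which supplies roughly 60% of new bone. Pooled microCT can overlook effects restricted to the other sites, a risk untested for Notch that we will guard against. On central sagittal sections, we will trace outer, edge and dural new bone separately, including surface growth beyond the hole, and compare genotypes within each site. Any conclusion that Rbpj is dispensable will rest on the two targeted sites.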